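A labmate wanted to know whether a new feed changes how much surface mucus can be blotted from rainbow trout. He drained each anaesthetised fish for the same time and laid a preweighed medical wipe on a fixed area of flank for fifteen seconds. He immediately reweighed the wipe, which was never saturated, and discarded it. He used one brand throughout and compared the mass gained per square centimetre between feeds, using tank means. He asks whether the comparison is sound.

The comparison is sound. The choice of absorbent becomes a problem when proteins are assayed in liquid spun out of it, because a material may retain one protein and release another. Each analyte then needs checking against mucus processed without absorbent. Here the whole wipe went on the balance, so anything bound to its fibres was still weighed. Using one brand with fixed timing and area is appropriate, and no protein recovery test is needed. He should report the difference in blotted wet mass between feeds, with a confidence interval based on the tanks.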